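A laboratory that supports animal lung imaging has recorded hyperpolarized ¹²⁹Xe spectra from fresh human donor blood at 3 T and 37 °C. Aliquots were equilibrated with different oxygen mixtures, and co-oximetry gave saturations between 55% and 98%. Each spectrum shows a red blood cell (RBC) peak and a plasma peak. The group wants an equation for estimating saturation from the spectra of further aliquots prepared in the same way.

Xenon inside a red cell moves rapidly between cell water and sites on hemoglobin, so its resonance reflects an average of those environments. Oxygen binding changes hemoglobin's conformation and magnetic properties. With other conditions fixed, the RBC shift is therefore a function of the saturated fraction S.

Any reference error r enters both peaks, so the measured positions are RBC(S) + r and plasma + r. Subtracting cancels r and leaves a separation D = f(S). If f rises steadily, it can be inverted to give S = f⁻¹(D).

Would the familiar rising curve hold here? It fails in ventilated pigs, whose RBC shift falls with oxygenation and appears to keep falling after saturation, so that calibration requires arterial oxygen pressure. These samples, however, are human blood within the range where saturation varies. The usual saturation calibration applies.

Fit both peaks, plot D against co-oximeter saturation, and fit a smooth increasing curve, allowing for curvature. Check it on aliquots left out of the fit, then read off the unknowns between 55% and 98%.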